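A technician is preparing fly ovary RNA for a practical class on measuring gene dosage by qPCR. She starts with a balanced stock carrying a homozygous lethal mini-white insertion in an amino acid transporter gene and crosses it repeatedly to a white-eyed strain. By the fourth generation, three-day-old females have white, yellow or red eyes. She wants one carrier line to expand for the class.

Breed each pigmented shade separately, and choose by PCR across the transposon–gene junction.

**1. Why not simply take red?** Two insertions may be separating, and yellow could be the intended one. Evidence comes from one stock, so test both, then retest when the chosen line gives one shade.

**2. Would dead homozygotes confirm her choice?** No, because each insertion may be lethal.

**3. Would the wrong line have normal mRNA?** It might not. Its level can be about a third higher, while genuine heterozygotes may be only a quarter lower.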